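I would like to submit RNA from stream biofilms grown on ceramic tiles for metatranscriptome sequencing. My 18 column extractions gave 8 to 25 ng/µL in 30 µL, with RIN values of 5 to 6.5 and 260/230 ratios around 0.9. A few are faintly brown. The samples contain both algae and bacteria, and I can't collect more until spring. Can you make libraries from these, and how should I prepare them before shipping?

Yes, these are likely to make usable libraries after a cleanup. You have 240 to 750 ng per sample, and RINs of 5 to 6.5 are reasonable here, since mixed bacterial, algal and plastid rRNA peaks depress the score. The main concern is enzyme inhibition, as the brown colour suggests humics and the low 260/230 could also reflect guanidine carryover.

- Measure the RNA by a fluorescent assay such as Qubit, because humics inflate absorbance readings.
- Treat with DNase if you haven't already, then use a concentrator column with an extra wash, eluting in 15 µL of nuclease-free water.
- Pass brown samples through an RNA-compatible inhibitor removal column, such as Zymo OneStep, before concentrating. Ideally treat all 18 alike, but try part of one first, since you may lose 20 to 30%.
- Remeasure, aiming for at least 100 ng, and keep a few microlitres at −80 °C. Don't keep cleaning to chase the ratio, which is unreliable in dilute samples.
- Ship overnight on dry ice in low-bind tubes, early in the week, with your traces and any extraction blank.

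Request stranded, random-primed libraries with both bacterial and algal rRNA depletion, since poly(A) selection would lose the bacterial messages. I'd pilot one clear and one brown sample before committing the rest. If the brown one fails, diluting it and using a low-input kit is the best fallback.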